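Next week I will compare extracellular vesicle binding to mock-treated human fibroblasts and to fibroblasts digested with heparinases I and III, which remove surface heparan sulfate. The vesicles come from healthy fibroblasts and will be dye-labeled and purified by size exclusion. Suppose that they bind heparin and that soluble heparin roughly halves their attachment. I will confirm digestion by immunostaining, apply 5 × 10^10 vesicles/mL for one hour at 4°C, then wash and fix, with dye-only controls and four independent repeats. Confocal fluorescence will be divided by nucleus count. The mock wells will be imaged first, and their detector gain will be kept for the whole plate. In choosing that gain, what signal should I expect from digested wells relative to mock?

The detector will see dye from every vesicle retained on cells or their matrix, whatever holds it there. At 4°C uptake is largely stopped, so brightness mainly reflects attachment. Free dye is covered by your purification and dye-only controls, and modest cell loss by the nucleus count, so neither should drive the gain setting.

It is tempting to expect half the signal because soluble heparin halves attachment. However, that competition shows only that a highly charged polymer interferes with binding. Heparin coating a vesicle can mask several adhesive proteins and make the particle more negative, reducing attachment even if cellular heparan sulfate is never the receptor. Heparin is also more heavily sulfated than most heparan sulfate, so binding one does not guarantee useful binding to the other.

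Digestion does something physically different. It removes possible tethers, but it also thins a hydrated, negatively charged coat that repels negatively charged vesicles. Salt screens that repulsion beyond about a nanometer, yet a vesicle roughly a hundred nanometers wide must still push through the chains to reach short receptors. Integrins, fibronectin and collagen remain after digestion and may become more accessible. Heparin-binding sites on the matrix may also be vacated, letting them capture the vesicles' own proteoglycans. Soluble heparin would block that route while digestion would enhance it. Your immunostaining will confirm that the chains are gone, but cannot tell you which effect wins.

Because fibroblasts offer so many alternative attachment sites, I would expect digested wells to be as bright as mock or brighter, although labs have reported mixed results from such digestion. I am only modestly confident of that direction, but quite sure that mock is unsafe as your upper limit, since clipped pixels would permanently hide an increase. Set the gain so that the brightest mock puncta reach about a fifth to a quarter of full scale, as a margin for error. Then preview a spare digested well for saturation before you acquire the mock images and lock the setting for the plate.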